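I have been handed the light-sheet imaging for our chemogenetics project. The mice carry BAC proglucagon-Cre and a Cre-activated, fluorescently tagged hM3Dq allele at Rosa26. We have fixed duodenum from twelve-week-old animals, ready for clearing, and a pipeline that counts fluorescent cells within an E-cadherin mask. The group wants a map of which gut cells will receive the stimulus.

That mask worries me. This Cre also recombines in hormone-negative villus mesenchyme, evident only after birth, so those cells could carry the receptor too. They can apparently drive a knockout phenotype, although I don't know what stimulating them would do.

I'll segment the lamina propria as a main compartment and stain for GLP-1, vimentin and α-smooth muscle actin, since either mesenchymal marker alone misses some cells. Chromogranin A, HuC/D or CD45 would leave them nameless. Across many villi, I'll divide tagged GLP-1 cells by every tagged cell, cores included.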